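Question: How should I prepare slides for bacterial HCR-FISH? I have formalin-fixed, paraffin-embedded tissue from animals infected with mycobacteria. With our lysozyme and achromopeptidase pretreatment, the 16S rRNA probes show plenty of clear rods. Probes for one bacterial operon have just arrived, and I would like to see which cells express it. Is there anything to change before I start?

Best answer: Yes. Your enzymes largely spare the capsule and mycolic acids. The trickle of probe that reveals abundant rRNA will probably miss much of your mRNA, so open the envelope from the outside inward.

Give rehydrated 5 µm sections these treatments (100 µL with 200 U SUPERase·In, humidified, 37°C unless stated):

1. Amylase (1 µg/mL) and pullulanase (1:1000), pH 5, for 1 hour.
2. SDS (1%) for 15 minutes at room temperature.
3. Proteinase K (10 µg/mL), pH 7, for 10 minutes.
4. Achromopeptidase (30 U), pH 8.5, for 40 minutes.
5. HCl (0.2 M) for 2.5 minutes.
6. Recombinant trehalose dimycolate hydrolase (1 mg/mL) and lysin B (1.5 mg/mL), pH 8, for 2 hours to release mycolates.
7. Lysozyme (10 mg/mL), pH 7, for 1 hour.

Only then heat in Tris-EDTA (95°C, 15 minutes). Cool gradually, wash and prehybridize without postfixing.

Labs report mixed results and the mRNA gain is unmeasured, so compare both pretreatments on a transcript you know is expressed.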